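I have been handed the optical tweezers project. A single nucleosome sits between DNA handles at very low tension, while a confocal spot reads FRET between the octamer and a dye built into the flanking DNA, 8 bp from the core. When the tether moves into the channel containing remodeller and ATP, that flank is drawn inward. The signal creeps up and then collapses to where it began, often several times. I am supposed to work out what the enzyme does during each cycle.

Calling this back-and-forth translocation would assume that the dye passes freely into the wrap. It might jam there and make the DNA slip, whatever instrument is watching. Support for that comes from one enzyme and one label position, with mixed findings elsewhere, so I need to test our substrate.

Before booking the trap, I will make handle-free nucleosomes with identical linkers, carrying our entry dye, an exit dye or no dye. After remodelling them side by side, I will run a native gel and compare band positions and product signal over total nucleosome signal. A deficit specific to our label would mean the collapses may be abortive attempts, and I could claim neither bidirectionality nor processivity.

Our channel also introduces enzyme and ATP together. Mere binding can produce roughly half the climb, with collapses just as often. I therefore need buffer, enzyme-only and enzyme-plus-non-hydrolysable-analogue recordings. Keeping to one octamer labelling class and discarding blinks and bleaches, I will assign to hydrolysis only the peak height and collapse frequency beyond those controls.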